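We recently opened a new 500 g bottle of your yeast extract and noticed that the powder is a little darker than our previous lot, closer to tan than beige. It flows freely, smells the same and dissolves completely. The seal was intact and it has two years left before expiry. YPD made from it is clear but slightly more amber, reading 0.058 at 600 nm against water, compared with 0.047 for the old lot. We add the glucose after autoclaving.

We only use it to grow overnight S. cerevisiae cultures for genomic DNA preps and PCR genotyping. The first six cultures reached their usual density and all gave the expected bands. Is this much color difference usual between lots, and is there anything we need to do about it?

Yes, that much color difference is normal between lots, and you don't need to do anything about it. Yeast extract is a biological product, and its shade varies with the starting yeast and the browning that occurs during concentration and drying.

A free-flowing powder that dissolves completely shows no sign of moisture damage, and the 0.011 difference in absorbance is negligible for overnight cultures. Your six cultures have already shown that it works for your purpose.

Keep using it at the usual 10 g/L, blank your OD readings with the same batch of medium, and store the bottle tightly closed somewhere dry.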